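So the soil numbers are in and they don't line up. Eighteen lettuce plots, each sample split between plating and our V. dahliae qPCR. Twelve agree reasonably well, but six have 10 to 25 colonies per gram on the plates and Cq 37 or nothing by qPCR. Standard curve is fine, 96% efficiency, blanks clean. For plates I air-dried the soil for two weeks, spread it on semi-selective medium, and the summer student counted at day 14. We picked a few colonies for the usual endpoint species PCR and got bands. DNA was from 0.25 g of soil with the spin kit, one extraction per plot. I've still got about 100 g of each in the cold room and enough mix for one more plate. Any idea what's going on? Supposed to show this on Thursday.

My bet is that qPCR is under-reading those six.

- Inhibition is quickest to check. Spike the extracts with standard. A delay of over one or two cycles against spiked water calls for dilution or cleanup.
- Poor lysis and sampling are also likely, since 0.25 g holds only about two to six microsclerotia. Dry and grind 20 g, then extract three subsamples with hard bead beating.
- The counts could include lookalikes. If your endpoint primers are Df/Dr, bands don't exclude that, since they can amplify Gibellulopsis nigrescens and possibly V. isaacii. Recheck those plots' colonies for microsclerotia, which G. nigrescens lacks. V. isaacii makes them, so also sequence ITS from a few and compare with trusted references.

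Re-extract first, then run old and new extracts in duplicate on your remaining plate, adding the old ones spiked and at 1:10, plus standards and blanks. On Thursday, show all eighteen, marking any remaining mismatches as unresolved and unsequenced colonies as presumptive V. dahliae.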